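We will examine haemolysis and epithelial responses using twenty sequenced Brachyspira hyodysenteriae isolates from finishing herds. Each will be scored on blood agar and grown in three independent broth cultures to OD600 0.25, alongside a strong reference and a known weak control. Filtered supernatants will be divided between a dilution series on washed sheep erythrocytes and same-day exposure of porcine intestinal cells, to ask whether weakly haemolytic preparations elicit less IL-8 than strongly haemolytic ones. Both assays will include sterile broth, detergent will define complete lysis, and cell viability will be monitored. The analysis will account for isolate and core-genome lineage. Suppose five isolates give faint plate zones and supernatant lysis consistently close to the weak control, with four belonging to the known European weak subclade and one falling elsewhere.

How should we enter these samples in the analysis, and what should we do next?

The isolate outside the weak subclade is the one that invites suspicion, so it matters whether its haemolysin could have been made and then lost. Activity might stick to the filter, decay before the assay or remain with the discarded cells. Yet the plate zones are also faint, and they involve no harvesting or filtration, while the strong reference passes through the same broth handling. Poor growth is an unconvincing explanation when cultures are harvested at matched density, and a single bad culture would not give the same result three times.

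Nor does its position in the tree contradict the phenotype. Haemolysis can plausibly be reduced by different changes in toxin production, regulation or export, and these need not be confined to one lineage. Sequencing also makes confusion with a weakly haemolytic Brachyspira species unlikely. An independent origin is a reasonable reading, although the mechanism remains unknown.

The larger risk lies in interpretation. Four close relatives share much besides weak haemolysis, and their filtrates will carry lipooligosaccharide and other products that could affect IL-8. Accounting for lineage addresses this as far as twenty isolates allow, and makes the fifth especially informative, though one isolate cannot establish causation. Strong preparations could also kill cells before much IL-8 is secreted, but the viability readings should reveal that, and sterile broth covers stimulation by the medium. Because each filtrate is split and used that day, its measured lysis should fairly describe what the cells receive.

All five should be entered as weakly haemolytic, retaining their quantitative lysis values and actual lineages, with the three cultures treated as replicates within each isolate. Then proceed with the IL-8 comparison as designed, with the fifth isolate included on the same footing as the others.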